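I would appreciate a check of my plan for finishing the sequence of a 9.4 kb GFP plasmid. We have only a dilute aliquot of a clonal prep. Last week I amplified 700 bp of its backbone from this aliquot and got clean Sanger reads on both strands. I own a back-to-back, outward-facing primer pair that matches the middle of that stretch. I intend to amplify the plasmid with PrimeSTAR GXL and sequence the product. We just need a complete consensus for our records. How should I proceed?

Outward-facing primers cause trouble when their product is your only evidence for the bases they cover. Those 50 or so positions come from the oligos, so real differences disappear. In that case, a closely spaced inward pair with GXL is useful because it also yields a full-circle product with internal copies of both sites. Your Sanger reads already cover those positions in the same aliquot, however, so use the pair you have.

1. Prepare a 10 µL reaction containing GXL buffer, 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and no more than a few nanograms of plasmid. Set up a water blank beside it.

2. Denature for 30 seconds at 98°C. Follow with 30 cycles of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C.

3. Check the reaction on 0.7% agarose, where you should see one band near 9.4 kb and nothing in the blank. If the yield is poor, try several template amounts and extend for longer.

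4. Purify the product, sequence it and assemble the reads de novo. Remove the primer sequences from its two ends.

5. Align the Sanger sequence to the assembly. It should overlap each end and bridge the gap left by trimming. Check that the overlaps agree, then use it to close the circle.

6. Map the reads to the finished sequence and look for sharp changes in coverage that might indicate a deletion. A dip where the amplicon ends meet is expected.

7. Compare the consensus with your map, and file the Sanger traces with it.

Every position in the record will then rest on sequence copied from your plasmid, and you will not need to order new primers.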